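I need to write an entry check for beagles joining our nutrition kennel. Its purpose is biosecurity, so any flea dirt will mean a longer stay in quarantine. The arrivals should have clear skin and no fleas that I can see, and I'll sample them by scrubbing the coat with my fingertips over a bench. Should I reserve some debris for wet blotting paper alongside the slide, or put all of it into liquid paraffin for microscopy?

I should reserve some. My decision turns on traces, and light contamination is mainly where paper gives more positives in dogs like these. Of those positive either way on halved samples, I can expect the slide to flag only about half, against roughly nine in ten for paper.

I'll need folded white blotting paper, 37 × 100 mm. After picking out hair and bloody crusts, I'll scatter half the debris on it, add three drops of sterile water, let it dry for ten minutes and look for reddish halos. The rest gets scanned in paraffin at ×40.

I don't want to quarantine a beagle for a scab, though. For an initial series I'll read both tests blind, marking crusts and dark red commas or round particles at ×40 before wetting. Halos from the particles count, crust halos don't, and unmarked ones settle nothing. A paper-only positive also gets a skin check.

I can't assume two half-samples beat one whole one. Even so, if the extra halos are dirt, my first working rule will be to hold any beagle positive on either half.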